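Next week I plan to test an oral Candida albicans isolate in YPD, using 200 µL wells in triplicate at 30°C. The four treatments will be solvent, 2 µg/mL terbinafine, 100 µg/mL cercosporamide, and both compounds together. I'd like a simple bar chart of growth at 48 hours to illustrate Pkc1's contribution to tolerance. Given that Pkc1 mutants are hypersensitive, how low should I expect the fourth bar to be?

You're predicting a chemical's effect from a mutation's. A mutation weakens the protein without adding anything to the medium, whereas an inhibitor also brings a substance that may work against the drug beside it. When that happens, the expected sensitisation can vanish although the biology is sound.

Your fourth treatment is the only one where the substances meet, so the other three can't warn you. Expect that bar to show little or no enhancement, suggesting falsely that Pkc1 contributes nothing. Few direct data exist across isolates, but cercosporamide can miss the effect under these very conditions, despite working with other ergosterol drugs. It is even said to make hypersensitive mutants resistant to terbinafine, probably by an inactivating interaction that remains unproven.

Make the figure with staurosporine instead. A dose of 37.5 ng/mL can enhance 2 µg/mL terbinafine, but first run twofold dilutions of it alone, from about 1,000 down to 5 ng/mL, and choose the highest that keeps growth near 90%. Use a short terbinafine gradient to pick a concentration that alone inhibits by less than half, so that the fourth bar has room to fall. In the legend, cite the mutants as your reason for attributing this broad inhibitor's effect to Pkc1.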